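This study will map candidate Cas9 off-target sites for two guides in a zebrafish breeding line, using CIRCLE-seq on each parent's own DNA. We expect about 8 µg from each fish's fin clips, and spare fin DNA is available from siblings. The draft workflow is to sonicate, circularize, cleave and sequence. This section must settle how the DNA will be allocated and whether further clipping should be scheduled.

The amount of circular DNA recovered per microgram can depend heavily on how the DNA is fragmented. Each cleavage reaction takes 250 ng of circles, for which the sonication protocol specifies 25 µg, about three times our supply per fish. Enzymatic fragmentation with KAPA HyperPlus can lower that to about 3.5 µg. That saving is not established for fin tissue, so allocation will follow a pilot.

We will keep sibling DNA in EDTA-free buffer and use a short time course to find the digestion that gives fragments averaging 300 bp. We will then carry 3.5 µg through kit fragmentation, adapter ligation, circularization and removal of linear DNA, and quantify the circles.

If we obtain at least 250 ng, each guide will receive 3.5 µg, or 7 µg per fish. Otherwise, we will examine fragment size and ligation, then calculate the input per reaction as 250 ng divided by the fraction recovered. A recovery of 5%, for example, would mean 5 µg per guide.

Further clipping will be scheduled only for fish whose DNA cannot cover two reactions at that input.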